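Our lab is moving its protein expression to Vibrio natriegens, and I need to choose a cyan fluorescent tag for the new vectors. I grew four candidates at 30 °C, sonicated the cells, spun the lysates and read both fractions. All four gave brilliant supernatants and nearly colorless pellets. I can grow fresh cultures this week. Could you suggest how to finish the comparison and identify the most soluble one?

Readings like these can arise in two ways. The protein may be dissolved, or it may have folded, become fluorescent and aggregated, with sonication then scattering it into particles that probably are too small to pellet. For now, record all four as extractable by sonication, with solubility undetermined.

The better test is mild detergent extraction without sonication. Its support comes from practical experience with E. coli, and results differ among labs, so you must validate it in your host.

1. Grow replicate cultures of the candidates, mEGFP, an empty vector and, if possible, a known aggregator. Match temperature, maturation time and freezing history. Split each harvest and weigh the pellets.
2. Suspend one half in 4 mL of B-PER per gram of wet cells, vortexing gently without making bubbles. Rock for 15 minutes at room temperature. If any lysate is too viscous, add nuclease to all of them.
3. Sonicate the other half as before, solely for comparison.
4. Reserve some of each lysate and spin the rest above 20,000 × g for 10 minutes. Remove the supernatant and resuspend the pellet to an equal volume in the same reagent.
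5. Read supernatant (S) and pellet (P) in the linear range, subtracting the empty-vector background. Calculate S/(S + P), and verify that S + P is close to the reserved total.
6. Inspect mEGFP first. Intact cells also make a pellet glow, so if it extracts poorly, improve lysis throughout, perhaps by freezing and thawing.
7. Once that control extracts fully both ways, rank by the detergent values, calling gaps within replicate variation ties. Suspect aggregation in any candidate released well only by sonication.
8. Run the fractions on SDS-PAGE to reveal dark, misfolded protein.

Even a well-extracted protein may not be monomeric. Examine the finalists by size-exclusion chromatography, ideally with light scattering, and try them in real fusions.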